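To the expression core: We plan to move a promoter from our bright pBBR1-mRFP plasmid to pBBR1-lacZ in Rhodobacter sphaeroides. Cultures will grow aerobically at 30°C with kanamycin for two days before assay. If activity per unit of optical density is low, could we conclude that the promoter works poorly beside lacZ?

Reply: Not yet, because a costly construct passes through many divisions without being recounted. Cells relieved of such costs tend to spread. Integrated HIV reporters, for instance, dwindle in T cell cultures, probably because expressing cells are outgrown. Here, plasmid-free cells would dilute the enzyme and the promoter would take the blame.

In Rhodopseudomonas palustris CGA009, kanamycin maintains pBBR1-mRFP but leaves pBBR1-lacZ below one copy per chromosome, possibly through weak killing. Gentamicin maintains both and is the default there. For Rhodobacter, this is only a suspicion.

Compare how quickly each drug stops your wild type, then watch drug-free plates for survivors for ten days. Send us mid-exponential DNA from the lacZ strain for marker-to-chromosome qPCR. If the ratio is below one, change markers and remeasure before judging the promoter.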